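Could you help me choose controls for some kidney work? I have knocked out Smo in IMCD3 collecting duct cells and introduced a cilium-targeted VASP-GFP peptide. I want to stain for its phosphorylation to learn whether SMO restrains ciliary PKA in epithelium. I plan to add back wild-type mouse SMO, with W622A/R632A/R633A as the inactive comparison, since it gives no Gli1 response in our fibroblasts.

Add A635S, and keep the uncomplemented knockout too. Your triple mutant can lower ciliary phospho-VASP even though it cannot drive transcription. If it matched wild type, you might wrongly dismiss a working assay. A635S puts a phosphorylatable serine into the pseudosubstrate and should weaken suppression, perhaps only partly.

That expectation comes from fibroblasts, and labs do not all agree, so establish it in your epithelial cells as follows.

1. Match ciliary SMO abundance across the three add-back lines.
2. Give all four lines 100 nM SAG for 24 hours, followed by 100 nM forskolin for 15 minutes. Adjust forskolin to a midrange response that H89 blocks.
3. Outline cilia using GFP, subtract local background from both channels, and compare phospho-VASP/GFP across biological replicates.
4. Measure Gli1 mRNA in sister wells, checking that wild type induces it in these cells.

Provisionally expect low ratios for wild type and the triple mutant, and higher ones for A635S and the knockout. If the triple mutant gives a low ratio without Gli1 induction, report both findings.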